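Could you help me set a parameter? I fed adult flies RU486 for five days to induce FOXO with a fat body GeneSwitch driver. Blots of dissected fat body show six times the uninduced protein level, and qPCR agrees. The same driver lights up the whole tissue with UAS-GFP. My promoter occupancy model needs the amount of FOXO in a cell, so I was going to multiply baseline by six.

Stain for FOXO first. It may accumulate in a minority of cells even where GFP is everywhere, and both your assays would average that away.

Fix induced and uninduced tissue on day five and find every nucleus with DAPI. If all cells brighten together, keep six. Otherwise, count the fraction f above a cutoff set from uninduced tissue. Assuming similar cells and unchanged nonresponders, the responders sit at 1 + (6 − 1)/f times baseline, which would be 21 if a quarter respond. Calculate occupancy separately for each group, then weight the outputs by their fractions.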